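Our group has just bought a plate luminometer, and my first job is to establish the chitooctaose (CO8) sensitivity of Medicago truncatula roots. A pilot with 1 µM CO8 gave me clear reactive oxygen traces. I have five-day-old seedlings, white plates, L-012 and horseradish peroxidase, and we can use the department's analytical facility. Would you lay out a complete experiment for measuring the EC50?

Build the experiment around keeping CO8 intact during the reading. Medicago chitinases can convert about half into weaker fragments within 10 minutes, so an ordinary dilution series understates sensitivity. Washing is no guarantee, as the tissue can keep supplying enzymes. Acetazolamide slows the breakdown and strengthens the burst.

1. Cut 5 mm segments and leave them overnight in 200 µL water per well.
2. Exchange the water for 1 mM acetazolamide in half the wells and solvent in the others. Wait 30 minutes. Aim for 0.1% DMSO, confirm that the inhibitor dissolves, and match solvent and pH throughout.
3. Prepare two CO8 series spanning roughly 0.1 nM to 10 µM, each with a zero-CO8 blank. Include 10 µg/mL horseradish peroxidase and 0.5 mM L-012.
4. **Add 1 mM acetazolamide to the series for the pretreated wells.** This is the crucial step, because protection must last through exposure.
5. Replace each bath with 200 µL of its mixture and immediately record the entire burst, allowing about 40 minutes.
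6. Subtract the matching blanks. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the Hill slope and a separate top for each series. Adjust the doses if either plateau is missing.
7. Have the facility follow CO8 in timed bath samples from both treatments by MALDI-TOF, using a 2,5-dihydroxybenzoic acid matrix. Check your stock for shorter oligomers too.
8. Test acetazolamide with flg22 and on peroxide luminescence without tissue. It also inhibits carbonic anhydrases, and changes in these controls suggest effects beyond CO8 protection.

Report both EC50 values. The solvent value includes natural degradation, while the inhibited value should better represent the cells but remains apparent because protection is incomplete. There is no established size for the difference. Avoid rescaling an EC50 by the average CO8 remaining, since the burst comes early and larger fragments retain activity.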